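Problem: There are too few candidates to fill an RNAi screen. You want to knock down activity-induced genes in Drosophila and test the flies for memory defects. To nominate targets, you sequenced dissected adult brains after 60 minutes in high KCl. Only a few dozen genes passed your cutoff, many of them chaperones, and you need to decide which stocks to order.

Repeat the stimulation with a 90-minute harvest before ordering. Potassium induces activity genes more slowly than optogenetic or thermogenetic firing, so an hour mainly captures stress, and relaxing the cutoff will not fix that. Incubate continuously in 85–90 mM KCl, with NaCl reduced to match, and lyse immediately. Include time-matched saline and freshly dissected controls. Choose targets once hr38 is clearly induced and chaperones no longer dominate, then verify them with a second stimulus. Timing evidence is limited, so add a 120-minute sample if you can.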